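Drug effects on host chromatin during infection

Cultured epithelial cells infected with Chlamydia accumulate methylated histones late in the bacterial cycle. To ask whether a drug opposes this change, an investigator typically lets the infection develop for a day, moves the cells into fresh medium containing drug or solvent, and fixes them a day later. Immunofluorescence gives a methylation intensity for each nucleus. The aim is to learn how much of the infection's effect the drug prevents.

The fresh medium on the second day is itself a treatment. It partly suppresses hypermethylation, possibly by restoring demethylase cofactors, so the solvent control remains fair but leaves the drug less to reduce. Dose into the existing medium instead. Withdraw a little from each well, mix in drug stock or solvent, and return it. The volume to add is well volume × final concentration / (stock concentration − final concentration). Keep untouched and fresh-medium-only infected wells too. Comparing these reveals the loss from feeding, while comparing untouched with solvent wells checks the unproven assumption that dosing preserves the response.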